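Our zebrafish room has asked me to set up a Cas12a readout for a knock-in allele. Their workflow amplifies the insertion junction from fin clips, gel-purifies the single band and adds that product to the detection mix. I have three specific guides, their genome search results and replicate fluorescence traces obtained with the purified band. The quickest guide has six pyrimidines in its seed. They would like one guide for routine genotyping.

Unrelated DNA delays Cas12a by amounts that depend on the seed, even when guides face equally many decoy sites. In a crude genomic sample, I would therefore look beyond hit counts and favor a purine-rich, low-GC seed over this pyrimidine-rich one. But these samples are amplified and gel-purified, which leaves essentially only target in the reaction. The rest of the fish genome is gone before the enzyme starts searching. I can compare the existing traces in the usual way, so I am keeping the quickest guide, with our normal positive and no-target controls.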